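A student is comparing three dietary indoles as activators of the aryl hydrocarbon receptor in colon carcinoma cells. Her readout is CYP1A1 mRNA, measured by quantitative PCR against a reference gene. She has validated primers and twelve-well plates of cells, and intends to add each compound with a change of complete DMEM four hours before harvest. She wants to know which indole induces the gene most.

Start from what the instrument counts. With efficient amplification, fold induction is 2^(−ΔΔCt), the ratio of normalized transcript in treated and vehicle wells. If vehicle cells hold V transcripts and an indole adds T, then −ΔΔCt = log2(1 + T/V). Anything that raises V erodes the cycle difference.

A medium change does exactly that, because DMEM activates the receptor despite protection from light. On a reporter, its effect can reach hundreds of times the saline baseline, and 10% fetal bovine serum cancels an unpredictable share. A reference gene cannot correct this, since the extra transcripts are real.

It follows that V must be lowered at the bench. Wash the cells and dose triplicates in warm calcium- and magnesium-free phosphate-buffered saline, keeping DMSO at 0.1%. Dose another set in pure adult human serum. After four hours at 37°C, confirm attachment, extract RNA and calculate ΔΔCt against each fluid's own vehicle. Keep the two rankings separate, because they may run in opposite directions.

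The background's size is poorly established for mRNA. Check it by comparing vehicle wells in all three fluids, with and without the antagonist CH-223191 at 10 µM.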